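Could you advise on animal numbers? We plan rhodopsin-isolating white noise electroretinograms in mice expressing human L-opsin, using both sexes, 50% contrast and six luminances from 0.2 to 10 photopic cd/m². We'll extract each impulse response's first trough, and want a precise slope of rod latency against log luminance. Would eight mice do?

A single slope presumes that you're timing the same event throughout. If the waveform changes identity partway, software still finds a trough, and more animals only tighten the estimate around a wrong answer.

Your dim responses should dip near 32 ms. At about 2.5 to 10 cd/m², though, the response can resemble an inverted cone response of nearly full size, dipping near 40 ms. You could conclude that light slows rods.

Findings vary between labs, so run a pilot before fixing numbers. Record rhodopsin-isolating and L-opsin-isolating responses twice per level, plus a steady background for noise. Before picking troughs, use signed correlation to compare each rhodopsin trace with the dimmest rod response and with the negated L-opsin response at its own level. Report inverted levels separately, and calculate your sample size from the rod-shaped levels alone.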